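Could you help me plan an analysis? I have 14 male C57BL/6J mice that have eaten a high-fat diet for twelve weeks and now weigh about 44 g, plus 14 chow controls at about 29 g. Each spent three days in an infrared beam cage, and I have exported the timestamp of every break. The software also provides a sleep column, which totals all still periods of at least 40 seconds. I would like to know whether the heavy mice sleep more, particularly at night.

You will need EEG/EMG for that question. Obese mice typically sleep an extra hour or two daily, notably in the dark, but beam scoring can erase that excess. Your sleep column could therefore show two matching groups when their sleep really differs. Switching from 40 seconds to 20, 30 or 50 does not repair it.

Sum each mouse's breaks by light phase and in two-hour bins, and compare the diets. Report this as locomotor activity, adding that it cannot establish whether sleep differs. Diet can alter sleep without a matching change in movement.

Then record EEG/EMG in both groups. Keep weighing the animals, because tethers combined with sparse bedding and no nesting material can prevent normal high-fat weight gain.

If you hope to use beams later, record them alongside EEG. For each mouse and phase, calculate bias as beam-scored sleep minus EEG sleep. Mean obese bias minus mean lean bias must be small relative to the effect you expect. Test any tuned cutoff on fresh animals. There is no established correction for your existing files.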